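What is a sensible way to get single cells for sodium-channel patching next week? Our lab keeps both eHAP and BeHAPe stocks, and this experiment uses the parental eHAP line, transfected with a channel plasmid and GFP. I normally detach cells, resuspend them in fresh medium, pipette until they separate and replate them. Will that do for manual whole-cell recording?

Plate sparsely after your normal dissociation, so that you have isolated cells to patch. Fresh medium and ordinary gentle trituration are fine here.

Those steps cause trouble in the BeHAPe derivative, where they promote blebs that hinder gigaohm seals. That line calls for medium conditioned over a week ahead, a 10 µm mesh and short stays in bath solution. You are using parental eHAP cells, which do not show this blebbing, so there is no reason to delay. Let them attach, choose smooth, green, single cells, and record with your usual quality checks.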